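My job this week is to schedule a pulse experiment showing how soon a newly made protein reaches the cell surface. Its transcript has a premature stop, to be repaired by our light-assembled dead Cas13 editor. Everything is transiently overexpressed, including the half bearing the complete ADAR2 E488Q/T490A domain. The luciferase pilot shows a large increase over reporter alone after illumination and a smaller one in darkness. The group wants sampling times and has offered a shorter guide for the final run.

My timings will mean little if protein accumulates before the pulse. The editor's deaminase is active from the moment it is made, and an overexpressed hyperactive one can repair stops without any guide. Since guides usually contribute little of that background, the shorter one probably won't give me a clean starting point.

Before scheduling, I will collect normalized readings for reporter only (R), added deaminase half (A), that half plus guide (G), and everything in darkness (D) or light (L), keeping deaminase expression matched. If A−R accounts for most of D−R, I will compare wild-type and E488Q with our double mutant, which tends to boost leak and induction together. I want the greatest L/D that still yields detectable protein. L/R would flatter the switch. A large G−A would justify guide work, while a large D−G would point to reassembly.

Our cargo may behave differently from luciferase, so I will sequence its RT-PCR products from dark and lit cells, dividing the guanosine peak by the summed adenosine and guanosine peaks. Then I can set sampling times, each with a dark control.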